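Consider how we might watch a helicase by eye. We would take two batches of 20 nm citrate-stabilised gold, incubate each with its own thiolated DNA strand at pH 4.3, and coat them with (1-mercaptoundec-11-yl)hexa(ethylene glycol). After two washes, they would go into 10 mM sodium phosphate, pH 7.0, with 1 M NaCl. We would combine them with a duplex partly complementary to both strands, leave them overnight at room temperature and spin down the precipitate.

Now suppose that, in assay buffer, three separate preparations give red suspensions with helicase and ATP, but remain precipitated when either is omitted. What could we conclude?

I start from what DNA-linked gold assays normally rely on: particles in simple salt solutions that are held together only by base pairing and separate when it melts. Would that still hold for a pellet exposed to protein, magnesium and ATP? Citrate gold could fuse irreversibly or adsorb the enzyme, but these particles carry thiolated DNA and an oligo(ethylene glycol) layer that resists both. Recovering a red suspension would itself show that the aggregation was reversible and that enough links were accessible.

Next I wonder whether moving from 1 M NaCl into assay buffer could melt the links, or whether ATP or a reducing agent could release the particles. Any of these would have to break most of the network, yet the pellet survives with ATP alone and with enzyme alone in the same buffer. That makes such explanations unlikely.

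Could a contaminating nuclease cut the links? An ordinary one should also work without ATP. I would need an ATP-dependent nuclease at substantial activity, which is possible in a crude extract but unlikely with a well-purified helicase.

I would conclude that the helicase disperses the aggregates in an ATP-dependent way, most plausibly by unwinding the DNA links, so we have a working visual assay of its activity. The colour would not tell me which duplex segment was opened or give a molecular unwinding rate, because each particle is held by several links. To claim specifically that hydrolysis is required, I would add a non-hydrolysable ATP analogue control.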